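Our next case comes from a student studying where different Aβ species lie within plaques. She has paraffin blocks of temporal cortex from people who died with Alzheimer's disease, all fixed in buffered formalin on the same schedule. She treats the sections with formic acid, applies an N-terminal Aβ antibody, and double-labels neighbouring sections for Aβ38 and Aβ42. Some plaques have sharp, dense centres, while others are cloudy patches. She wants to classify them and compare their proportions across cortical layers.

Notice that these blocks come from human brains. That settles whether we should worry about her cloudy patches.

You may remember that a similar preparation can mislead us in APP knock-in mice. There, paraformaldehyde followed by formic acid can make plaques look diffuse and leave Aβ38 smeared or invisible, possibly because rapidly formed deposits are only weakly fixed. For those animals, we would use Bouin's or Davidson's fluid and compare fixatives before believing the haze.

Human plaques, however, tolerate formalin and formic acid, and diffuse plaques are a well-established part of human pathology. She is also comparing layers within human cortex, with no mouse tissue involved. She has no reason to seek differently fixed material.

So she should carry on as planned. She keeps the retrieval time and imaging settings constant, includes a control without primary antibody, and defines diffuse and cored plaques before scoring. Thioflavin S on adjacent sections without formic acid can confirm the dense cores. Then she reports the proportions in each layer, treating each donor as one replicate.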